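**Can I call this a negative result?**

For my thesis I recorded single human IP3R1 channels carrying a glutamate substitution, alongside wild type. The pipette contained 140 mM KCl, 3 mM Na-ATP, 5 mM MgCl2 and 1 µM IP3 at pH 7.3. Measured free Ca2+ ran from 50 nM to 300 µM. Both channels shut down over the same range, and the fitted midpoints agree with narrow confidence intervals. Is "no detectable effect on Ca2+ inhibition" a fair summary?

**Best answer:** Yes, it is. The time to distrust such a match is when the receptor sees saturating free ATP, typically several millimolar without magnesium. That can mask weakened inhibition even across different IP3 concentrations, and it calls for a comparison near 100 µM ATP.

Your recipe includes 5 mM MgCl2, which complexes most of the 3 mM ATP. Free ATP should be roughly 0.1 to 0.2 mM, around the type 1 receptor's EC50 of 150 µM. It is the free form that tunes Ca2+ sensitivity, so you were already working below saturation. You also went high enough in Ca2+ to watch both channels turn off.

Go ahead and write it up. Plot open probability for the individual patches, show separate fits for activation and inhibition, and report the mutant-to-wild-type ratio of inhibitory midpoints with its confidence interval. List the full solution in your methods, including calculated free ATP and Mg2+. Your wording is appropriate for this substitution under those conditions.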